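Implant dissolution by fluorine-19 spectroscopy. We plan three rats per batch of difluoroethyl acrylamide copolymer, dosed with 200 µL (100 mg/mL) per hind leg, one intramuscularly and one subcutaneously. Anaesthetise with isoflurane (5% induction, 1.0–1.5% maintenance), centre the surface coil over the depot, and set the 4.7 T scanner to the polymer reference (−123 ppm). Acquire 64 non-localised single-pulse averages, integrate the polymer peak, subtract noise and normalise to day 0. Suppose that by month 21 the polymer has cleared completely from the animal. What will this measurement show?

Let's ask what could still put signal in the polymer window once the polymer has gone. We start with isoflurane, which carries five fluorines, accumulates in fat and will be picked up by a non-localised pulse. Its resonances lie at roughly −80 and −87 ppm, at least 35 ppm from our polymer. At 4.7 T, fluorine resonates near 188 MHz, so the gap is about 7 kHz or more, against likely linewidths of a few hundred hertz. We would need extreme broadening, or a spectral width narrow enough to fold those peaks in, to confuse them. With an ordinary wide acquisition, they stay outside our integral.

Next we ask what the anaesthetic turns into. Trifluoroacetate sits near −75 ppm, safely away, but fluoride appears near −120 ppm, which is close. However, isoflurane is barely metabolised, leaving micromolar fluoride, or roughly a tenth of a micromole within the coil's view. Each 20 mg depot started with something like 100 to 300 micromoles of fluorine, depending on composition. That is around a thousandfold margin, and any fluoride deposited in bone gives a very broad solid-state signal.

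Then we have the hardware, since PTFE in cables or coil components also resonates near our window. Being solid, it loses much of its signal during the receiver dead time and contributes at most a broad baseline, rather than a polymer-like peak. An empty-coil scan would show whether any needs subtracting.

So at month 21 we expect no polymer peak at either site, and a noise-subtracted integral of about 0% of day 0, scattering slightly either side of zero. Isoflurane peaks may remain prominent elsewhere in the spectrum. We would report the polymer as below the detection limit, consistent with complete clearance.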